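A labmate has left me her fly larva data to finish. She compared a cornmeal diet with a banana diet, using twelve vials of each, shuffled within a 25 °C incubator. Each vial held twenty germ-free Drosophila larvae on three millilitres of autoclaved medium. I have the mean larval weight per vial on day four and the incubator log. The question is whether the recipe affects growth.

Can I trust the incubator log as the rearing temperature? In bulk, moist, unsterilised feed I couldn't, because diets heat up at different times and only core readings throughout would reveal it. These vials, though, held three millilitres of sterile medium. There were no microbes to generate heat, and the little made by twenty tiny larvae would escape readily. The log is enough. I will compare the vial means with a two-sample t-test and report the difference, with its confidence interval, as an effect of the recipe.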